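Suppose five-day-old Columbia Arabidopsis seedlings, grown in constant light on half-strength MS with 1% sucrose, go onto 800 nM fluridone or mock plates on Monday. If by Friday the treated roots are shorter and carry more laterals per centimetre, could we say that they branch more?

Friday's root is Monday's root plus later growth, so density = (old-zone laterals + new-zone laterals)/(old length + new length). Fluridone can raise the first count while lowering the second, and it shortens the new length. The ratio mixes all three changes, and its numerator alone still pools opposite responses. Old length, however, was essentially set before treatment. It follows that a higher count there than in mock seedlings cannot be a denominator effect. Mark every tip on Monday, count and measure both zones on Friday, and judge each against the matching mock zone.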